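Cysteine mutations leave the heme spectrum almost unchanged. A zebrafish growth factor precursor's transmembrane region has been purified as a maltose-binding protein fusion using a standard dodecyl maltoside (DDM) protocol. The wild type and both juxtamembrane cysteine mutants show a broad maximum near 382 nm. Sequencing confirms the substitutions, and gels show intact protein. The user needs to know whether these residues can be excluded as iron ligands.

Possible cause: The detergent may have already removed a ligand from the wild type. Heme can remain bound, leaving a sample that mimics a ligand mutant. Making more mutants in DDM would not resolve this.

Test: Return to wild-type membranes and extract one portion with fresh 1% Triton X-100 and another with 2% DDM. Wash and elute the amylose columns with 0.1% Triton or 0.2% DDM present. Use the corresponding elution buffer as each blank. Triton interferes at 280 nm but leaves the Soret region readable.

Remedy: If either preparation shows the two-thiolate pattern, with maxima near 370 and 450 nm, repurify all constructs together in that detergent. Loss of the split band in a mutant implicates that cysteine. Confirm by electron paramagnetic resonance and report results from both detergents.

If nothing changes: Detergent-dependent ligand loss has little documentation and may not apply. Check for free hemin by gel filtration. Add imidazole to a spare aliquot, where bands near 360 and 421 nm would support one cysteine ligand.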